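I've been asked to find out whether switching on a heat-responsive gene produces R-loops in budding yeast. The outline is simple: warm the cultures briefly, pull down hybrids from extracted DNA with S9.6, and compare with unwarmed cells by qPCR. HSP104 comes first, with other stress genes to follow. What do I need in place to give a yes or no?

I need a second assay. At HSP104 after 15 minutes at 37 °C, the S9.6 pull-down (DRIP) shows no gain even with a working positive control. R-ChIP does show one. For that, I'll express FLAG-tagged RNase H1, fix warmed and unwarmed cells with 1% formaldehyde for 10 minutes at culture temperature, sonicate, capture the tag and measure percent input.

I expect the gain to reflect hybrids, but what I'm measuring is enzyme on chromatin. Empty vector can't tell me whether that enzyme crosslinks nonspecifically, so I'll run a tagged hybrid-binding-deficient version as well.

If the normal enzyme rises more than both controls, I'll read that as evidence of induced hybrids. If the binding mutant rises just as much, I can't credit the signal to hybrids.

The other genes get both assays, with and without heat, and DRIP gets a positive locus and an RNase H digest. Where DRIP shows a digestible rise, I'll keep it. Where both are flat, I'll report no detection. Where only controlled R-ChIP responds, I'll switch.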